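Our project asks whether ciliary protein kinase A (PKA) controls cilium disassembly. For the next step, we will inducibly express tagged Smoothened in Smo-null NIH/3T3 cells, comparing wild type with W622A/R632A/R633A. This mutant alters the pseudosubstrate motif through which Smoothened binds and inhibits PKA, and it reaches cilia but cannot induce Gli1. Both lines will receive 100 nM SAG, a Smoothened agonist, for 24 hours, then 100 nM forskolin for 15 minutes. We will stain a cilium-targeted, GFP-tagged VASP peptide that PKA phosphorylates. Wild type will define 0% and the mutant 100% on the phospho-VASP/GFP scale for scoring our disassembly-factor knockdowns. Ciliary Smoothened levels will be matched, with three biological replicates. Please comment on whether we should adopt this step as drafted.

Let's see what has to be true for this scale to work. Wild type must hold ciliary PKA low, and the mutant must leave it high, under these exact treatments. The failure to induce Gli1 makes that tempting, but Gli1 reports many hours of signalling without forskolin, whereas we would read a peptide after a fifteen-minute challenge.

Could unequal delivery spoil the comparison? The mutant reaches cilia and we are matching levels, so probably not. The reporter could compete with the pseudosubstrate for PKA, but it is present in both lines, and dividing by GFP handles its abundance reasonably well. Forskolin could swamp the inhibition, although 100 nM is a gentle dose.

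What else is the mutant, though? It is still a SAG-bound, seven-transmembrane receptor in the cilium, with three changes in its tail. From what I know of this pathway, active Smoothened can couple to Gi and promotes the ciliary exit of GPR161, a receptor that drives cAMP production. Nothing we have shows that the mutation removes either activity. Forskolin acts on adenylyl cyclase, upstream of PKA, and its effect at a low dose depends strongly on the balance of Gs and Gi. So our assay should be particularly sensitive to the routes that the mutant may retain.

The mutant could therefore suppress phospho-VASP almost as well as wild type, although results on this differ between labs. Its Gli1 defect does not exclude that, because a little residual PKA activity might suffice to keep Gli repressed. We would then divide every knockdown effect by a small, noisy difference and call a suppressed state 100%. Matching and replication would not repair that. I cannot be sure the gap will collapse, but I think the risk is substantial.

I would not adopt the step as drafted. Let's first run both lines with and without SAG under the same forskolin challenge, including a PKA inhibitor condition to establish the floor. Provided those readings separate well, we should use forskolin without SAG as 100% and the inhibitor as 0%, and treat the mutant's position as a result.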